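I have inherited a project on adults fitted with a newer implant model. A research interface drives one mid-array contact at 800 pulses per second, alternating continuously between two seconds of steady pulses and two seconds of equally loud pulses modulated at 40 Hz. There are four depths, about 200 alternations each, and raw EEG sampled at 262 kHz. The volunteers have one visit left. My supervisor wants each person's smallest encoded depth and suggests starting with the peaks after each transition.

In implant users, the cortical response to a transition usually vanishes below full depth, even while neurons still follow the envelope. Fitting those peaks against depth would give me inflated thresholds or none. I should test the modulated stretches for a 40-Hz steady-state response instead.

My worry is that the device also produces 40 Hz. I will take the opposite mastoid against Cz and interpolate across each pulse artifact before filtering, checking that it ends within my 1.25-ms pulse interval.

That last visit must go to validation, with five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 gives latency in seconds. Around 30–50 ms means neurons, whereas near zero makes that person unmeasurable. I cannot assume that cleaning works on this model or contact.

For those who pass, I will run Hotelling's T² on the segments' complex 40-Hz Fourier coefficients. The shallowest depth with p < 0.05 is my upper bound on encoding threshold, though it does not establish what they perceive.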